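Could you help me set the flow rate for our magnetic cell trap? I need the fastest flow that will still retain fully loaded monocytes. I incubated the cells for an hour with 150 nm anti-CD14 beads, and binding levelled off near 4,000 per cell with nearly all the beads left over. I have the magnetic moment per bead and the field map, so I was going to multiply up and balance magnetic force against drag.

Establish the maximum load first, because your flow limit scales with it and 4,000 could be only half. Leftover beads may simply be poor binders, although that explanation is unconfirmed.

Incubate with 70,000–200,000 beads per cell for 30 minutes at 4°C, pellet at 300 × g for 10 minutes, and replace the supernatant with fresh beads. Measure washed samples each round, alongside antigen-negative cells, until specific loading stops climbing. Plan on about three rounds. Put that final count into your force balance, and prepare cells for the trap the same way.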